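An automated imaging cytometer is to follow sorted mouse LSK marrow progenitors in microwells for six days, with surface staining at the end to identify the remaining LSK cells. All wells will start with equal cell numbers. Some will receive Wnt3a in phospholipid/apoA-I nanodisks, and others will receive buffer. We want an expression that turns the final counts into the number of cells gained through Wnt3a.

Let B be the mean final count in buffer. Let C be the change produced by the carrier alone, and W the further change when it carries Wnt3a. The loaded-disk count is then

L = B + C + W.

Subtracting buffer leaves C + W, which equals W only when C is zero. In ordinary six-day mouse LSK cultures, C is positive for both total cells and absolute LSK numbers. Nor can an early signaling measurement set it to zero, since empty disks add that growth without measurably raising β-catenin at 24 hours.

The size of C in these microwells must therefore be measured. Add wells containing empty disks made in parallel from the same materials, and follow them for the same six days. Matching disk dose and residual detergent is a sensible way to keep C comparable. Their count is

E = B + C.

It follows that C = E − B and W = L − E. Calculate both for total cells and for absolute LSK cells, since percentages can cancel out an expansion. Use L − E as the gain from Wnt3a.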